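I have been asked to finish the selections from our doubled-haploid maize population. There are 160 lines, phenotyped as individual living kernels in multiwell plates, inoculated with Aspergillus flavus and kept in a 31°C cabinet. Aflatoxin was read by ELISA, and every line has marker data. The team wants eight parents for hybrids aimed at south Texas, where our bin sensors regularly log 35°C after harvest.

Most people would fit a genomic prediction model and take the top eight, perhaps after running extra plates for precision. But every phenotype behind that model comes from one cabinet setting, so I would only be getting better at predicting resistance at 31°C. Kernels can lose that resistance at 35°C, where the fungus still produces ample aflatoxin. My best line could end up level with my worst in a bin, and neither markers nor extra wells would warn me.

I will use the model to shortlist about 25 lines, then plate them at 31°C and 35°C on the same day. Both cabinets get resistant and susceptible checks, with equal kernel moisture, inoculum and incubation time. I need three independent replicates and a second run.

I will fit line, temperature and their interaction to log toxin, and choose the eight with the lowest worst-case means. If the checks converge only in the heat, those data stay in. Heat failure has been examined in little germplasm, so I cannot predict how many lines will drop out. The survivors will still need field trials.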